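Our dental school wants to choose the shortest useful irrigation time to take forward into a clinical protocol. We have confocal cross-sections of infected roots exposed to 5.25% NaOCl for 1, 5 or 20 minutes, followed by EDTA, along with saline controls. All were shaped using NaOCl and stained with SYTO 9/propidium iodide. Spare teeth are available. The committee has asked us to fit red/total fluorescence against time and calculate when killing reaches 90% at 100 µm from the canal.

The usual approach fits the red fraction as though it were the dead fraction, but NaOCl-damaged dentin, especially after EDTA, can stain red without bacteria.

Let G be live-cell signal, D dead-cell signal and B matrix signal. We want k = D/(D + G), but observe

f = (D + B)/(D + G + B).

Writing w = B/(D + G + B) gives

f = k + w(1 − k).

If matrix supplied half the light, 80% killing would read as 90%. The curve would cross the target early, and the chosen time would be too short. B fades with depth and may grow with exposure, so it imitates killing. Saline controls lack the treatment damage, and rinsing cannot undo it. Evidence for B is mainly qualitative, with no established correction factor. The procedure follows from this.

1. **Minimize B.** Prepare new roots without NaOCl, using saline, sonically activated 17% EDTA for the shortest piloted time that opens tubules, and ultrapure water.
2. **Measure what remains.** Run uninfected roots through each complete timed treatment, matching settings, depths and levels. Include untreated infected and uninfected controls.
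3. **Isolate D.** At high magnification, count bacteria within tubules and exclude diffuse staining and rings. Uninfected roots must show almost no killing. Otherwise, report fluorescence as confounded and choose the time by culture.
4. **Measure extent.** Sclerosis makes depth depend on direction, so outline dead-bacteria areas coronally, midroot and apically, subtracting the lumen. Outline green colonization in infected controls likewise.
5. **Measure survival.** Using 16 equal sectors, divide those with green bacteria inside the reached zone by those evaluable.
6. **Compare times within levels.** Model treatment time, level and sclerosis grade with a random tooth intercept, logging skewed areas and treating sector counts as beta-binomial.

Give the committee extent and survival together. Both are exploratory laboratory measures, so confirm the candidate time by culture.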